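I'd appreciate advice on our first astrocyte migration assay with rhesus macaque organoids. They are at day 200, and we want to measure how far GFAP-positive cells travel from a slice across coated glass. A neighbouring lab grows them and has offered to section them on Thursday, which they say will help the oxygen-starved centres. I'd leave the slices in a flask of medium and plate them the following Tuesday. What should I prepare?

Ask your neighbours to keep the organoids whole and section them on Tuesday morning. Five days in a flask could cost the slices their ability to adhere, and cells cannot migrate onto glass from drifting tissue. The starved centres matter less, as they tend to detach and leave a viable band of tissue around a hole.

On Monday, put the glass in 0.1 mg/mL poly-D-lysine overnight. On Tuesday, rinse and dry it, coat it with Matrigel for one hour at 37°C, and rinse with saline.

Have the smaller organoids cut at 200–250 µm, and plate after just 1–3 hours in your incubator. Include hollow slices whose edges look healthy. Feed gently on Thursday, checking that they stay down, and look for emerging cells around Saturday. Keep your GFAP stain, since the outgrowth will probably be mixed.

The evidence for this timing is slim, and I can't promise that macaque tissue behaves identically. If advance cutting would help in future, hold a few spare slices from Tuesday and see whether they attach as well as the fresh ones did.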